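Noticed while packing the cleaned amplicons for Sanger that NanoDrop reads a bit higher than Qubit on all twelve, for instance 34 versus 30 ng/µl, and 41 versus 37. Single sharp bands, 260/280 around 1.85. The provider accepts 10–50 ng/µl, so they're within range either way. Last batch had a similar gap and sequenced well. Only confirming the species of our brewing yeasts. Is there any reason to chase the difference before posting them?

No, go ahead and post them. NanoDrop usually reads a little higher because it counts everything absorbing at 260 nm, including leftover primers and nucleotides, whereas the Qubit dye is selective for double-stranded DNA. A consistent gap of 10 to 15% is ordinary, and your single bands, good ratios and successful last batch all suggest these will sequence well.

Put the Qubit values on the order form and use them for any dilution the provider asks for. If you can, keep a few microlitres of each in the freezer, so that a lost parcel or failed read doesn't mean repeating the PCR.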